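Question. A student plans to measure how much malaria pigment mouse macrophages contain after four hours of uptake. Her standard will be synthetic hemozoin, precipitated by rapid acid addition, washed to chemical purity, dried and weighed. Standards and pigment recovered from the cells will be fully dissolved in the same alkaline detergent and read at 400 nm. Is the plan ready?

Model answer. Weighing out a synthetic solid to represent a biological one raises the question of whether their particles match. Rapid precipitation favors hemozoin nanocrystals, which boost IFNγ-induced nitric oxide in a mouse macrophage line about threefold, against twofold for parasite-sized synthetic crystals. Natural pigment can in turn outdo acid-precipitated material, so a stimulation assay needs both a size check and a direct comparison.

For size to matter, however, there must be particles present when the material does its job. This standard never meets a living cell and is read only after dissolving. A milligram of small crystals yields the same heme solution as a milligram of large ones.

The plan is ready. She should dilute the dissolved standard, plot its absorbance, and read the samples from that curve.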